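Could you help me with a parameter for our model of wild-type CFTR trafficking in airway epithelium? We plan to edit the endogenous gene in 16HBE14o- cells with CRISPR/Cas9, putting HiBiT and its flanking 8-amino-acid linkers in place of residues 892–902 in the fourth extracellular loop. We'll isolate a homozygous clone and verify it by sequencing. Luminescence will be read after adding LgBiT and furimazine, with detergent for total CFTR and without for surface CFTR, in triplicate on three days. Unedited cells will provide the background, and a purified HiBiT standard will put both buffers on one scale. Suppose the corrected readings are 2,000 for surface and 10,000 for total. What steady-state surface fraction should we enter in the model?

The arithmetic gives me 2,000/10,000, or 20%, and the background and buffer corrections look sound. But I need to ask which protein that describes. The fourth loop tolerates insertions, so the tag alone worries me only modestly. Replacing residues 892–902, however, deletes Asn894 and Asn900, which are CFTR's only two N-glycosylation sites. In a homozygous clone, every CFTR molecule will be unglycosylated.

Such CFTR can still reach the surface and conduct chloride, but it folds less efficiently and is removed faster after leaving the endoplasmic reticulum. The surface pool is roughly delivery rate multiplied by residence time, and both should fall. Internalisation takes minutes while mature CFTR survives for many hours, so each molecule recycles repeatedly, and a small loss per cycle compounds. As a rough illustration, halving the surface pool with the internal pool unchanged would turn a true 33% into your 20%. Changes of that size are plausible, although the internal pool will also shift, so I cannot derive a correction.

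I would not enter 0.20 as the wild-type value. It describes unglycosylated reporter CFTR and is probably too low. Insert HiBiT while preserving both glycosylation sequons, confirm the mature band C by blotting, and check the fraction against surface biotinylation of unedited cells.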